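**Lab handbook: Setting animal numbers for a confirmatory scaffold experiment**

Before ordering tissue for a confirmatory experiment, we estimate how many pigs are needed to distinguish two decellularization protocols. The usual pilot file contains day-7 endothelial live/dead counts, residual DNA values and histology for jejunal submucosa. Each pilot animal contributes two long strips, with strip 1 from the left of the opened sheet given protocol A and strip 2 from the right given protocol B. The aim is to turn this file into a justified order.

The natural first move is to put the pilot's mean paired difference and standard deviation into a power calculator. Do not use this pilot that way. Left and right strips can fall in different regions, one smooth and one wrinkled. Expect smooth tissue to have a viability advantage that may reach tens of points and outweigh the protocols, even when DNA and histology agree. A larger experiment with the same layout would only estimate the mixed effect more precisely.

1. **Review pilot photographs and leftovers.** They may reveal what each protocol received, although they cannot separate protocol from side.
2. **Map fresh tissue after stripping the serosa.** Photograph and label the regions by appearance, because no anatomical landmark has been established for them.
3. **Cut at the boundary.** Log thickness and native DNA as support for your classification.
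4. **Run a new pilot with both protocols randomized within each region of each pig.** This gives them equivalent material. Where whole sheets are required, cut transversely and sample the regions individually.
5. **Read viability at day 7 or later.** Rankings from the first day can flip.
6. **Compute A minus B per animal and region.** Report means and confidence intervals across animals, since wells are not independent. Pool only regions with agreeing differences.
7. **Verify the pattern.** Look for consistency among pigs and agreement with spreading or tube formation. Measure smooth minus wrinkled under one protocol too, because the evidence is narrow and may not extend to your cells.
8. **Plan mechanical endpoints by region and direction.** Stiffening may occur in only one region.
9. **Calculate the order.** For 80% power at two-sided 5% significance, start from n ≈ 7.85 × (s/d)², where s is the standard deviation of the within-region differences and d is the smallest worthwhile difference. Refine this with a paired t calculation, since the approximation runs low for small samples, and use the larger regional requirement.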